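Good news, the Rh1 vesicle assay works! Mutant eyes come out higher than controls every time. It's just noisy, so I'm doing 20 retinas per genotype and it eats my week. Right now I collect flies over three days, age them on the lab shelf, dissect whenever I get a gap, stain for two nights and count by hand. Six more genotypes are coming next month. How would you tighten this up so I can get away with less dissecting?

I'd fix light exposure and timing first, because Rh1 vesicle numbers depend on how much light the fly has seen in the last few hours. Shelf ageing and dissecting in gaps leave that uncontrolled.

Collect flies of one sex over 24 hours and age them for a fixed number of days at 25°C, in an LED box on a 12-hour light, 12-hour dark cycle. Start near your shelf's brightness, since that already works, and check each genotype's rhabdomeres with phalloidin, because some mutants degenerate within days in bright light despite dark nights. Fix at the same time after lights-on, within about 30 minutes, alternating genotypes. Opening the heads and fixing them together lets you finish the fine dissection later that day. Match eye colour across the new genotypes too, since pigment changes the light dose.

Keep the staining as it is, with one antibody mix per batch. Image at a consistent depth and count vesicles per ommatidium with a Fiji macro, checked against ten or so blinded hand counts. Use one retina per fly, as the second adds little independent information.

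Pilot this with eight flies per genotype before next month. Halving the standard deviation cuts the numbers needed roughly fourfold, so nine or so across three batches may do, though subtler mutants will need more. Share controls within each batch. If it's still noisy, try overnight darkness followed by a timed light pulse.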